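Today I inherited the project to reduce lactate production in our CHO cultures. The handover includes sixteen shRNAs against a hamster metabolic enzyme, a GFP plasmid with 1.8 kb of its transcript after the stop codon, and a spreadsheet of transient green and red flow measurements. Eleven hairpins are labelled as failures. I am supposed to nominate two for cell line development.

Can I trust those labels? They all come from a 1.8 kb insert, which is long enough to hide some real silencing. I cannot assume the loss cancels between hairpins either, because sites deeper into the insert tend to score worse. I won't reject anything on this spreadsheet alone.

I need three or four reporters, each carrying just 400–650 bp of hamster sequence, placed in sense straight after GFP's stop. I'll position sites towards the front, preserve a few dozen neighbouring bases, and overlap the pieces at a target.

All sixteen hairpins will go against their respective pieces, with the untargeted red plasmid. Each piece gets its own empty-vector and non-targeting samples. On day two, I'll multiply percent positive by geometric mean brightness for each colour, then normalise to that piece's empty vector. My knockdown percentage is 100 × (1 − normalised green/normalised red). I want upwards of 75% with steady red.

I have little evidence that hamster sequences behave this way, so I'll see whether overlapping pieces agree and measure the enzyme's own mRNA before nominating two.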